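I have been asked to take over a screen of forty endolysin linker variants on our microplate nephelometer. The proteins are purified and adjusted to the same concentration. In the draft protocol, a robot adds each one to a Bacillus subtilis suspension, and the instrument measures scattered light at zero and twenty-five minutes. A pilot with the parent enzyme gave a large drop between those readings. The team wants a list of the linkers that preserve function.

Scattered light reports the same cell bursting that optical density does, so I should allow for an S-shaped decline here too. A weakened variant might hold steady beyond the first hour and then clear its well quickly. At twenty-five minutes it would look identical to a dead one. Simply moving the second reading later would make it look identical to the parent.

I therefore want whole curves. I'll read about once a minute for three hours or more, with brief shaking every five minutes and enzyme-free wells throughout. A cell dilution series will confirm that the signal is proportional to density.

After adjusting for the controls' decay, I'll fit the signal to S(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the high and low plateaus, t0 is the halfway time and τ sets the spread. Each linker gets a lag, t0 − 2τ, and a maximal rate, (A1 − A2)/(4τ).

Not every endolysin lags, and support for three hours is slim. I'll let the slowest variant's plateau set the final schedule.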